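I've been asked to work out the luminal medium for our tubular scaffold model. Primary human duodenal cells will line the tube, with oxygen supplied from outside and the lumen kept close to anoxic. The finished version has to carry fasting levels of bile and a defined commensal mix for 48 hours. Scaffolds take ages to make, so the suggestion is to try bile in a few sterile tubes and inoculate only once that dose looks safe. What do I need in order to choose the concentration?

Sterile tubes could send me the wrong way. On static inserts with a low-oxygen apical side, duodenal co-cultures lose most of their cells to 4 mM bile alone and lose their barrier to commensals alone, but they come through the two together. My own hunch is that the bacteria help the cells cope with the stress of bile when oxygen is scarce. I can't assume a tube will behave like an insert, or that protection will last two days, so I need to see the full mixture early.

I'll run four groups side by side at our final oxygen settings: plain medium, 4 mM bile, bacteria, and both added at once. That takes three tubes per group for 24 hours and three more for 48. Each gets a Lucifer Yellow leak test and a live/dead stain, because a continuous lining can still be dead.

Should the mixture fall short of plain medium, I'll try 0, 2, 4 and 8 mM in inoculated tubes and take the passing dose nearest 4. If it matches at both times, I'm keeping 4 mM, whatever happens to the single-ingredient tubes.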